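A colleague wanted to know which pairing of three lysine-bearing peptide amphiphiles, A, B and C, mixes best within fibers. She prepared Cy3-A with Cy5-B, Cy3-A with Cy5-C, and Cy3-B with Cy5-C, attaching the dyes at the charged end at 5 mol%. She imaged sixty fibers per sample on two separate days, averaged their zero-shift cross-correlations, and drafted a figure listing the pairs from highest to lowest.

The figure describes three labeled samples, and may not describe the underlying pairs. Modest loading and distance from the β-sheet segment do not guarantee harmless dyes: the opposite assignment can yield another mean and another distribution. How widely this happens is uncertain, and a second day of imaging does not test it.

She should prepare the three opposite assignments and plot all six distributions. If the pairs change places, or assignment matters about as much as pair identity, the imaging ranking must go.

Her conclusion should rest on label-free work. She should premix in hexafluoroisopropanol, dry, dissolve in dilute acid, and add base slowly until circular dichroism near 220 nm stops changing. At equal total concentration, mixtures that deviate beyond replicate error from the mole-weighted pure signals are probably mixed. Next she should dilute equimolar and pure fibers 100-fold into D2O, verify their survival, and measure each monomer's fully deuterated fraction by mass spectrometry from minutes to days. Partners whose kinetics draw together are likely mixed, whereas persistently separate kinetics suggest segregation. She can rank qualitatively wherever both tests concur.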